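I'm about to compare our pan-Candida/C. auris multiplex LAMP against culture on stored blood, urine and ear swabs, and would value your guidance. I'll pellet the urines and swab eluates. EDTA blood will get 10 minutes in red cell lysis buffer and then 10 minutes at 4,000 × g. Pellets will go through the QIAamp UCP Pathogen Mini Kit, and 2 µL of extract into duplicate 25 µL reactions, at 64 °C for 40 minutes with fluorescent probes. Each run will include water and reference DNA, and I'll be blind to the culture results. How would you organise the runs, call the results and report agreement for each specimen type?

This looks like a straightforward blinded agreement study, with each LAMP call scored against culture. What could upset that is specimen material suppressing the reaction, since water and reference DNA wouldn't reveal it. But pelleting discards most urea and EDTA, red cell lysis removes most haemoglobin, and the column washes deal with the remainder. The extract is only 8% of the reaction, and LAMP polymerases are fairly tolerant, so substantial inhibition is unlikely.

Some DNA will be lost in extraction, and blood often contains very few yeasts, so sensitivity may be lowest there. Those misses are part of the workflow's real performance, though, which is what you are measuring. I would go ahead on that basis.

Have someone code and randomise the specimens so that types and culture results are mixed across runs. Carry a blank through each extraction batch, include C. auris and another Candida as reference DNAs, and keep amplified tubes closed and away from the setup area.

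Fix the fluorescence thresholds and the 40-minute cutoff beforehand, and accept a run only if its controls behave. For each channel, call two positive wells positive and two negative wells negative. Repeat split duplicates once, calling them positive if either repeat well amplifies and negative otherwise. A C. auris signal indicates that species, pan-Candida alone indicates another Candida, and C. auris without pan-Candida deserves a repeat. Lock the calls before unblinding.

For each specimen type and target, give the two-by-two table, positive and negative percent agreement with exact 95% intervals, and kappa. Include specimen volumes, storage times and repeat counts. Investigate discordant specimens by independent PCR or sequencing, keeping the original calls in the main analysis. Those tables will be a fair measure of how your whole workflow agrees with culture.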